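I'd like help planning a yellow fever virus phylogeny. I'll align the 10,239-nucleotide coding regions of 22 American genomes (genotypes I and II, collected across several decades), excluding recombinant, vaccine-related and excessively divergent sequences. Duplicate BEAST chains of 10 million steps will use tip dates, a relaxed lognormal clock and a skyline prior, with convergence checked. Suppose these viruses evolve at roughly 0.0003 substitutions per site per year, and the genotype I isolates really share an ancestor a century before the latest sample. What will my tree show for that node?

Let's start with how much signal we have. Multiplying 10,239 sites by 0.0003 gives about three substitutions per lineage per year. The latest genotype I isolate should therefore sit roughly 300 substitutions from that ancestor, and tips sampled thirty years apart should differ in root-to-tip distance by about 90. That comfortably exceeds counting noise, so we have a usable clock.

Could saturation or purifying selection distort the age? We would need many hidden repeat changes, but we have only 0.03 substitutions per site along a century-long path. Even with most at third codon positions, a model with codon partitions or gamma rate variation should cope.

Could the priors dominate with only 22 genomes? They could if the dates were tightly clustered, but ours span decades. Rate variation among branches should mainly widen the interval, and root-to-tip regression will help us spot trouble. If effective sample sizes stay below about 200, we extend the chains.

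So we should see a well-supported genotype I node dated about 100 years before the latest sample, with a 95% credible interval of very roughly 70 to 140 years. It represents the ancestor of our sampled genotype I isolates, and the split from genotype II will be older.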